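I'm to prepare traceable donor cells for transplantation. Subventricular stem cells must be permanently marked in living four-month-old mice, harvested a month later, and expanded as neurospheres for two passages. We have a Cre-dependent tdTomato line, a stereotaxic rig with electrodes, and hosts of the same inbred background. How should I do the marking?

Rejection from a strain mismatch needn't concern me, since donors and hosts share a background.

Marking and expansion each select cells, however, and nothing guarantees that they select the same ones. Whatever the marker omits can flourish unseen. Human neural grafts offer a reminder, because neurons that shut off their reporter drop out of recordings aimed at glowing cells. If my sphere founders go unmarked, I'll grow a healthy graft that I can't follow.

That rules out the quick option, electroporating Cre from the ventricle. In adults it essentially misses those founders, even with a GFAP promoter and two months' wait, probably because the route favours the ependymal layer. The cells it marks manage a few neurons in vivo, but their 5–10-cell clusters disappear on passaging.

I'll cross our reporter to GFAP-CreERT2, give tamoxifen to about three mice, and confirm that full-sized red spheres survive both passages before booking hosts.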